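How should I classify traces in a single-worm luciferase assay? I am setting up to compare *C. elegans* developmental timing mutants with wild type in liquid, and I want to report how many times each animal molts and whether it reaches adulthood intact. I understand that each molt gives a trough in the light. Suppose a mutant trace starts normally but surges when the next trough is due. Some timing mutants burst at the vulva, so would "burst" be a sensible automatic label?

An automatic "burst" label could blame the vulva for a defect in the head, and it could erase an attempted molt from your count. Bursting does raise the signal. However, in *lin-28; lin-46* double nulls in liquid, a surge replaces the fourth trough in roughly half the animals, and these have failed to shed their pharyngeal cuticle properly. They also accumulate late-stage embryos, so a surge should not be read as instant death. The link to shedding is established only for that genotype and molt in this assay, which is why you should inspect your own strains.

1. Number the molts by their order within each trace, since mutant stages can run long. Log a surge that replaces a trough as a suspected defective molt. Consider bursting when it follows a completed fourth molt, but let the anatomy decide.

2. Stop the run after the surge and recover the worms, matching each to its trace. For that double mutant at about 22.5 °C, this works 52 hours after loading synchronized first-stage larvae, not embryos. Don't use agar-grown worms as stand-ins, because the defect appears specific to liquid, though the evidence for that is thin.

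3. Take comparison animals of the same genotype that had normal troughs on the same plate. If none did, take wild type.

4. Examine both head and vulva by differential interference contrast microscopy. Score old cuticle attached at the mouth, a partly torn-out pharynx and vulval rupture. The head is the part you would overlook if you went in expecting bursting.

5. Report completed and attempted molts separately, with the culture conditions. Three troughs and a surge with confirmed shedding failure make three completed molts and a defective fourth. In a suppressor test of a three-molt mutant, that is partial suppression.

Keep automatic counting for traces with clean troughs and no unexplained surge, and send the surging wells to the microscope before you label them.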